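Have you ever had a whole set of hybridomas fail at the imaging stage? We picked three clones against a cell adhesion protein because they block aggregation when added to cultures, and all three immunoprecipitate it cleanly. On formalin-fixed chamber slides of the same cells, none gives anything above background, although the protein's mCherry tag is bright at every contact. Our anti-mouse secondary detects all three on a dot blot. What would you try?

I'd stain the cells live, because formalin has probably masked the epitopes. Selecting for blocking favours antibodies against the native binding surface, so all three could easily share the same weakness. Neither aggregation nor immunoprecipitation tested them against fixed protein.

1. Test fixation first. Add each clone to live cells at about 10 µg/ml, or as neat supernatant, for 30 to 60 minutes at 4°C. Wash, fix in 4% PFA for 10 minutes, then add secondary. Keep calcium in the buffers, since cadherins and some other adhesion proteins need it to hold their shape. Signal here, beside a blank well that was fixed first, gives you both the diagnosis and a working protocol.

2. If free surfaces stain but contacts don't, suspect access. Blocking antibodies often bind a surface that is buried in established junctions. Try sparse cultures or, for calcium-dependent junctions, open the contacts with 2 mM EGTA for 5 to 10 minutes and restore calcium in the cold for staining.

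3. If live cells are blank too, run flow on unfixed cells harvested without trypsin. Binding that tracks mCherry points to poor access or sensitivity on the slides, so try freshly plated cells and a brighter secondary.

Use a green or far-red secondary to separate the signal from mCherry, and include cells lacking the protein.

Where the experiment requires fixing first, try methanol or acetone at −20°C for 5 minutes, bearing in mind that acetone attacks plastic chambers. For formalin-fixed material, rescreen any banked hybridomas directly on fixed cells, using mCherry overlap to pick the hits.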